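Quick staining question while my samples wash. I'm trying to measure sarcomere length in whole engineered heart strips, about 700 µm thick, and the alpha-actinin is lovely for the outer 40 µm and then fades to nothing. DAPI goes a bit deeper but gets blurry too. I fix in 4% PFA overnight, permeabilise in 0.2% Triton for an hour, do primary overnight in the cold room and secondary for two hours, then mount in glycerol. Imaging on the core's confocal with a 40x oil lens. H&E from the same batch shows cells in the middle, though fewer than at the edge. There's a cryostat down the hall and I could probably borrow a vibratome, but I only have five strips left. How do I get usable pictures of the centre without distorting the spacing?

Borrow the vibratome and cut one strip lengthwise into 60 to 80 µm sections, then stain them free-floating. Your antibodies are probably penetrating poorly, while the blurry DAPI points to scattering and refractive index mismatch. Most 40x oil lenses also can't focus as deep as 350 µm, so longer staining alone won't get you there.

Embed the fixed strip flat in 4% low-melting agarose and cut parallel to its long axis with a fresh blade, advancing at about 0.1 to 0.2 mm/s. Keep the sections in order so you know which are central. The strip you've already imaged would make a good practice piece and can be restained. If any are still unfixed, relax them in 30 mM BDM and fix them at their mounted length, since shortening after release changes the spacing.

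Permeabilise and block for two hours in 0.5% Triton with 5% serum. Give the primary 24 to 48 hours and the secondary overnight, both rocking in the cold, with three 30-minute washes after each. Mount in a non-hardening glycerol medium with a spacer and a number 1.5 coverslip so nothing gets squashed.

Image about 10 to 30 µm below the cut face, with pixels around 0.1 µm. Measure across at least five to ten consecutive sarcomeres in myofibrils that stay in one focal plane, because tilt biases the spacing. Compare edge and centre within the same section so both have had identical processing.

If the centre has nuclei but still lacks striations while the edge of that section looks good, the difference is probably biological. Your H&E would fit an oxygen-limited core with fewer or less mature myocytes, so report the two regions separately.

The cryostat is your fallback if the strip won't cut cleanly. Sink it in 15% and then 30% sucrose, freeze it flat in OCT and cut at 20 µm. With either method, checking edge sarcomere lengths against your whole-mount images will show whether processing has altered the spacing.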